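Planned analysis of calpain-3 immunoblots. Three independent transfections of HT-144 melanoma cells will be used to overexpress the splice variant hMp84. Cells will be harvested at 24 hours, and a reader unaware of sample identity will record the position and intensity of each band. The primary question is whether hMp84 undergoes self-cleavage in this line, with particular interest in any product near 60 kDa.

The primary comparison will be between wild-type hMp84 and its sequence-verified C42S mutant. Fragment presence alone will not be an endpoint, because inactive hMp84 gives a pattern similar to the wild type's in these cells.

Each replicate will include empty vector, wild type and mutant, transfected in parallel. Attached and floating cells will be collected separately and both analysed, since the wild type causes detachment. Samples from a replicate will share one gel, and loading and the 84 kDa band will be checked before fragments are compared.

A fragment present with both constructs will be classed as not requiring hMp84's active site. Mutant fragments are fainter in HT-144, which leaves room for some autolysis, so intensity differences will be described without being converted into a percentage of self-cleavage. A fragment confined to the wild type will be classed as activity-dependent, a category covering both direct cleavage and the consequences of cell death.

We expect the 60 kDa product to be shared, and will in that event report it as providing no evidence of autolysis or activation.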